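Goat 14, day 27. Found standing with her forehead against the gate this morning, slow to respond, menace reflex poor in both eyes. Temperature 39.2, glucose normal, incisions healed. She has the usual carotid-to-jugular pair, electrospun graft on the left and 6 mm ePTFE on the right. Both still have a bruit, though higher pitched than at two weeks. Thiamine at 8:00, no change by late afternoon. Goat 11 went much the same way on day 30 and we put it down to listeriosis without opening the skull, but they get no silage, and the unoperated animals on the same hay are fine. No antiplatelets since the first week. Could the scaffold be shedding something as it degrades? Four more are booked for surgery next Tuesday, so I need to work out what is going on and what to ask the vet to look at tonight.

My best bet is brain edema from both jugular outflows narrowing, which fits the rising pitch. Either material can provoke venous intimal hyperplasia within a month, leaving no healthy jugular even while both grafts flow. This may not hold in every herd, so confirm it by scanning. Thromboembolism comes next, then abscess. Scaffold shedding is less likely.

1. Get the vet now to check for facial edema, distended veins and papilledema, and scan both venous anastomoses, jugulars and carotids. Stenosis with reversed cranial jugular flow supports congestion, while thrombus or asymmetric deficits suggests emboli.
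2. If she's congested, ligate the grafts, sparing the jugulars, or euthanize. Ligation won't reopen narrowed veins. Ask about continuing thiamine and antibiotic cover, and hold anticoagulants until hemorrhage is excluded.
3. Any necropsy must include both grafts, venous anastomoses, jugulars and brain, with histology, culture and polarized microscopy for polymer.

Postpone Tuesday, report both cases, and scan the others now and weekly. Bilateral narrowing needs prompt veterinary review even in a bright goat. Propose unilateral grafts, preserving the opposite jugular, with continued antiplatelets.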